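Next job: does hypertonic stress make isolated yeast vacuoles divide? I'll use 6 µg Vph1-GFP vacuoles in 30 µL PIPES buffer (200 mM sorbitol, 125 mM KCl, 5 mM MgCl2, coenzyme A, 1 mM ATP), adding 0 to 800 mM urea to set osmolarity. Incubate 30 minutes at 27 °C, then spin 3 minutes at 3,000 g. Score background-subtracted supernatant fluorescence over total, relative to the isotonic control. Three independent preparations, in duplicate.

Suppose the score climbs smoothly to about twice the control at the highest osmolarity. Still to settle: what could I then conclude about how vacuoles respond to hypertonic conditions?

Let's start with what the vacuole feels. Hypertonic stress needs a solute that stays outside and holds water out of the lumen. Urea raises the osmometer reading, but it crosses lipid bilayers. If we take a rough permeability of 10⁻⁶ cm/s and a radius of 1 µm, the equilibration time, radius divided by three times permeability, is about 30 seconds. Even tenfold slower entry would take only minutes. Our vacuoles will therefore shrink briefly, take up urea and recover their volume, spending most of the 30 minutes at about the control's tonicity. The initial shrinkage might trigger something, but an endpoint reading can't isolate that.

So what else could give us a smooth doubling? At 800 mM, urea is a mild chaotrope. We wouldn't expect it to unfold GFP, but it could weaken the protein contacts that tether and fuse vacuoles, dispersing clusters or damaging membranes. Either would leave more Vph1-GFP in the supernatant. Urea also makes the buffer roughly 1% denser, which matters for organelles only slightly denser than their surroundings, although urea entering the lumen should largely cancel that. If control release is low, a small extra share of unpelleted membrane is enough to double our score, and it would rise with dose just as fission would.

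We could conclude only that urea increases the Vph1-GFP that fails to pellet. We couldn't conclude that hypertonic conditions make vacuoles divide, because we haven't imposed sustained hypertonicity. Let's repeat the series with added sorbitol, which permeates poorly, keeping urea at matched osmolarity as the permeant comparison. We should also add each solute just before spinning to check for sedimentation effects, and image the samples to confirm lasting shrinkage and more numerous, smaller vesicles. A response to sorbitol that passes those checks would support hypertonic fission.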